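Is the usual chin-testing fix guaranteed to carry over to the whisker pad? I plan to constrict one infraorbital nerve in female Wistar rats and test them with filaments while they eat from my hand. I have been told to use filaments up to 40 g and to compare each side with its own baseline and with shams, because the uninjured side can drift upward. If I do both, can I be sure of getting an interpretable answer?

You can rely on the comparisons to show which side moved, whatever the cause, provided your filaments cover the thresholds. You cannot count on 40 g being the right upper limit.

The advice comes from the chin of fasted, hand-fed male Sprague–Dawley rats. There, thresholds lie near or above 15 g, and after mental nerve constriction the uninjured side's threshold roughly doubles by three weeks while the injured side's stays stable. A side comparison then suggests hypersensitivity without any fall. Females, other strains and the whisker pad are untested in this respect, so assume neither those forces nor a steady opposite side.

Even the right comparisons will not make a flat injured side proof of normal sensation, because general dulling might cancel out real hypersensitivity.

Take three preoperative baselines per side, and use them to choose a series with room above and below. Retest blind every few days, plotting raw thresholds and adding heavier filaments if readings collect at the top. Call the injured pad hypersensitive only if its threshold falls against its own baseline and your shams.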